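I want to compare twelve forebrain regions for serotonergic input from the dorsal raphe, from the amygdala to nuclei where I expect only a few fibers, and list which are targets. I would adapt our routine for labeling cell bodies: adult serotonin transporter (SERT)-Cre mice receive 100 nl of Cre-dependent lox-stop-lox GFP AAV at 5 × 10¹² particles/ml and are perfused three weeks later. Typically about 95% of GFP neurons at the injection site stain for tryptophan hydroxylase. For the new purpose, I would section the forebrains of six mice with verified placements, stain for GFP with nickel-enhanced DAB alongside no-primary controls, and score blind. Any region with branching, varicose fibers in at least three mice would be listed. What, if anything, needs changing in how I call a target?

Requiring branching and varicosities guards against counting passing axons, while verified placements and blind scoring cover missed injections and observer bias. Your no-primary sections will reveal background from the detection reagents. That leaves the question of whether a fiber that really contains GFP must be serotonergic.

The 95% figure is reassuring for cell bodies, but you are changing both the sensitivity and the question. Lox-stop-lox cassettes can allow a little expression without Cre, because GFP is already in the sense orientation and the stop is imperfect. You inject 5 × 10⁸ particles, so many nonserotonergic neurons in and around the raphe should carry multiple copies. Cells too faint to enter your routine count could have visible axons after nickel-enhanced DAB, which also obscures the difference between weak and strong expression. Even among the cells you do count, about 5% are not confirmed as serotonergic.

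This would hardly affect the call in a densely innervated amygdala. In a nucleus with only a few fibers, however, a handful of neighboring dopaminergic, glutamatergic or GABAergic neurons could supply them all, complete with branches and varicosities. Requiring three mice doesn't help, because the same leak would label the same pathways each time. The no-primary sections would stay blank too.

Injecting Cre-negative littermates would test for leak, and an inverted, double-floxed vector would reduce it. Neither, though, would address any Cre-expressing cells that are not serotonergic. Identifying the fibers themselves covers both sources and needs no extra mice.

I would keep your injections and DAB survey, but add one requirement to the call. Reserve an adjacent series for GFP and SERT double immunofluorescence, and list a region only when its branching, varicose GFP fibers are also SERT-positive by confocal microscopy in at least three mice. Report regions with DAB fibers alone as unconfirmed.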